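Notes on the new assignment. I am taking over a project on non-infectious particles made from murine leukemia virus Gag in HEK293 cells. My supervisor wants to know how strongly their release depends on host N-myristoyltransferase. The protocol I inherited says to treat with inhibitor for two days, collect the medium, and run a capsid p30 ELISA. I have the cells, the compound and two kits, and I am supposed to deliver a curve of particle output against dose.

What will this kit actually count? It recognizes capsid antigen whether or not a particle surrounds it. With HIV-1 Gag, inhibiting myristoylation can raise antigen in the medium even as particles disappear, apparently through soluble release. This Gag also needs myristate to bind membranes, so my curve could come out flat or backwards despite a strong block. I need a separate particle measurement.

First I will find doses that reduce clickable myristate labeling while sparing viability, since dead cells spill Gag. After clearing the medium for 10 minutes at 3,000 g, I will set some aside for ELISA. The remainder goes through a 20% sucrose cushion at roughly 120,000 g for one hour at 4°C. I will blot the same fraction of every pellet, plus lysates, and divide each measurement by its vehicle control.

The pellet values will form the output curve, and the ELISA will be labeled total supernatant p30. I do not know that the rise carries over to this Gag or these cells. Testing the layer above the cushion will show whether soluble antigen accumulates.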